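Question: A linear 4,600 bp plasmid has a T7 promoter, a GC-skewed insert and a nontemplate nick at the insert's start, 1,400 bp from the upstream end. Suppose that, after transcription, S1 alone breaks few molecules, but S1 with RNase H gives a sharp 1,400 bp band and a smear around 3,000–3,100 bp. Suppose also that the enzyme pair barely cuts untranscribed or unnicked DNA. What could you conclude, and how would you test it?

Model answer: DNase contamination of the RNase H is the natural suspicion, but it would also have damaged the control DNAs. The informative feature is that a strand is being displaced from a break, so that nothing holds its end near its partner. A strand in that position can adopt a competing fold. Whatever displaced it then becomes the partner's sole protection, and removing that exposes the partner instead of restoring the original pair.

Here the transcript is both displacer and protection. Anyone assuming that RNase H must erase S1 sensitivity would wrongly infer that digestion had failed, or that the cleavage had nothing to do with R-loops.

The result instead supports R-loops that begin at the nick, with a nontemplate strand that has peeled away and paired with itself. RNase H uncovers a single-stranded template gap, and S1 breaks the molecule there. The upstream fragment is sharp because it always ends at the nick. The downstream fragment measures 4,600 − 1,400 − h, where h is the variable length of the hybrid, so the smear implies hybrids of about 100–200 nucleotides. Ordinary hairpins probably hold the flap, although the gel establishes neither its fold nor how long the gap lasts.

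To test this, confirm that RNase H abolishes the S9.6 antibody supershift, and image the treated DNA by atomic force microscopy. Forks or blobs should survive only on nicked molecules. Then vary the delay between RNase H and S1, keeping a simultaneous digest for comparison. If the flap gradually reanneals, the band and smear should fade as the delay grows.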